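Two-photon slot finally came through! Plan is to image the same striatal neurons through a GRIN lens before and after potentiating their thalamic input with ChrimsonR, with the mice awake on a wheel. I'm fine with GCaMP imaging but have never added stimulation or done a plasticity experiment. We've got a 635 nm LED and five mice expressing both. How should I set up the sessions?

I'd run each mouse through a sham session and then an induction session a few days later, each with its own baseline. With five mice, that gives you a paired comparison, and sham goes first because potentiation may persist.

After wheel habituation, use a pilot session to find your test stimulus. Send the LED through the objective and GRIN lens, starting with one to five 5 ms pulses at 20 Hz and roughly 1 to 10 mW/mm² at the tissue. Choose a setting that gives a third to half of the maximal response, leaving room for growth. Protect the PMTs with a red-blocking filter plus gating or a shutter, and record LED, frame and wheel signals on one clock. Image at 920 nm with minimal power, since scanning can excite ChrimsonR too, and check that activity doesn't climb when scanning starts.

For each session, collect fifteen minutes of baseline with a test every 30 seconds, induce, then repeat the same tests for 45 to 60 minutes and again the next day. Image in short windows around each test to limit bleaching. The sham simply omits induction.

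For induction, I'd start with five trains of 100 pulses, 2 to 5 ms each, at 20 to 40 Hz, three minutes apart. ChrimsonR follows poorly at 100 Hz. Protocols that potentiate slices work in some awake preparations and do almost nothing in others, so check one mouse against its sham before committing the rest. Striatal potentiation also depends on dopamine, and these synapses can depress instead. If responses stay flat or fall, pair each train with a sucrose reward, adding the same rewards to the sham. If that fails, confirm that a stronger test pulse still gives a larger response, then try another pattern or pulse count in that mouse.

Save a reference image and small z-stack to recover the plane, since drift can mimic plasticity. Compare trials with similar running, track both response amplitude and probability, and include initially silent cells. Treat the mouse as your unit of replication. GCaMP mostly reports spiking, so you'd need slice recordings to show that any increase is synaptic.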